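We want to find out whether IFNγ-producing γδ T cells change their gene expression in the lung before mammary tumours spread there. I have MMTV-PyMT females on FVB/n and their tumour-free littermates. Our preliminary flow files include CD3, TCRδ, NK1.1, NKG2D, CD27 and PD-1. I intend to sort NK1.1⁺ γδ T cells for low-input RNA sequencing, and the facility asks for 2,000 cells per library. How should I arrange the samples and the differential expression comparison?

Your mice are on FVB/n, and that changes which cells you would sequence. NK1.1 is higher on CD27⁺ IFNγ-biased γδ T cells in C57BL/6J, but on CD27⁻ IL-17-biased cells in FVB/n. These include Vγ6⁺ cells, the largest lung γδ subset, so your libraries would probably describe mostly the wrong population. Build the comparison on CD27 instead.

1. Plot NK1.1 against CD27 in your existing files, adding C57BL/6J lung if available. The reversal rests on limited evidence, and tumours could alter either marker, so inspect both groups.
2. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, and place the CD27 threshold using a fluorescence-minus-one control.
3. Collect all CD27⁺ cells, saving CD27⁻ cells as an IL-17-biased reference. Also demanding NK1.1 has no demonstrated benefit here, wastes scarce cells and may concentrate Vγ6⁺ contaminants. Do not substitute NKG2D, which favours CD27⁻ cells in both strains.
4. Check that the collected fraction has few CD3-bright, PD-1-high events. These suggest Vγ6⁺ carryover, which could masquerade as differential expression if it differs between groups.
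5. In a pilot, stimulate retained and rejected fractions for three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. You can test Ly6C as an additional gate, but adopt it only if the added purity is worth the lost cells.
6. Size your pools from the pilot yield. Expect roughly 5,000 sorted γδ T cells per lung, with only a minority CD27⁺, so allow several lungs per library.
7. Prepare at least three independent, unstimulated pools per group, balanced across sorting days. Compare tumour-bearing and control CD27⁺ libraries with the pool as the replicate and sorting day as a covariate.

Report the findings as changes in CD27⁺ IFNγ-biased cells. This gate enriches for producers without purifying them, and some CD27⁻ cells also express Ifng.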